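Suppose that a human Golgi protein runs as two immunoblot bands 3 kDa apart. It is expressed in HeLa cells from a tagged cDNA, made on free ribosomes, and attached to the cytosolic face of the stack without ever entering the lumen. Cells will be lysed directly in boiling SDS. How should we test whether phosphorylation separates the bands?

Proteolysis during extraction is the usual worry, but boiling SDS leaves little opportunity for it.

The natural test removes one modification and watches mobility, which could mislead if another modification obscured the movement or obstructed the enzyme. This may be why some N-glycosylated Golgi proteins can keep their doublet despite active phosphatase, losing it only when PNGase F is also used. Such interference requires N-glycans, however, and these are attached inside the endoplasmic reticulum. A protein that stays on the cytosolic side never receives them, so PNGase F would have nothing to remove.

Use the ordinary digest. Dilute the lysate, counter the SDS with nonionic detergent, and incubate matched aliquots with and without phosphatase, supplying cofactors and protease inhibitors. Include a control phosphoprotein and run the samples side by side. A single band holding roughly the combined signal indicates that phosphorylation probably causes the gap.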